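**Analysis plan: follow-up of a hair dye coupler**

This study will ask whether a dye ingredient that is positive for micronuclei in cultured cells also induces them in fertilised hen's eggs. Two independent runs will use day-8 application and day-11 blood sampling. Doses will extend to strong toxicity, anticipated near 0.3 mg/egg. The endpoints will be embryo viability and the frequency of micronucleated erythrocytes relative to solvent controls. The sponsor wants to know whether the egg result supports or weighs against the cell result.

A day-8 dose can kill most embryos without revealing a compound's genotoxicity. Benzo[a]pyrene is missed in this way, and potassium dichromate sometimes is. Both are detected after day-9 application, which permits higher doses. A toxicity-imposed ceiling is the probable cause, with developmental age and sampling interval remaining possible. Toxicity alone will therefore not justify setting a negative against the cell result.

**Initial analysis.** A reproducible day-8 increase will be classed as positive. If there is no increase and viability falls under 40% below about 1 mg/egg, a pragmatic threshold, classification will be deferred.

**Further testing.** Deferral will trigger day-9 range-finding, ascending from the day-8 limit. The highest dose preserving at least 40% viability will become the new top dose. Eggs will receive one application on day 9, and coded day-11 slides will be compared with solvent controls. Daily application on days 8 to 10 will not be used, since greater delivery does not necessarily improve detection.

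**Schedule check.** The day-9 advantage is thinly documented and cannot be assumed beyond those two compounds in White Leghorn eggs. Separate groups from one batch will therefore receive benzo[a]pyrene at its day-8 limit on day 8, at that limit on day 9, and at ten times that limit on day 9. Scoring will follow the same procedure.

An increase confined to the highest dose will show that delay must be combined with dose escalation. Increases in both day-9 groups alone will show an effect of timing. If day 9 produces only mortality or no response, local calibration will precede any negative interpretation.

**Final classification.** A day-9 increase will be reported as supporting the cell result, although the retest's specificity across chemicals remains undetermined. Following deferral, the coupler will be called negative in eggs only if the checked day-9 schedule also shows no increase.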